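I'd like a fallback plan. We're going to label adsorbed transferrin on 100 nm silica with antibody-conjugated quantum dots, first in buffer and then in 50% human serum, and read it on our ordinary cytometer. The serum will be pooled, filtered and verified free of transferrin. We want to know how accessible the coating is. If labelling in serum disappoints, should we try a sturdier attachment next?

Most people would blame competition from free transferrin, but your serum won't contain any.

Consider instead that your probe must get through extra material in only one sample. Whatever settles over a target makes it appear rare, however firmly it is attached. Warm fixation of trypanosome parasites can hide surface proteins from antibodies, probably by locking their coat over them.

Your equivalent is probably a loose, reversible shell of serum proteins. You could spend weeks securing a coating that never came off.

Expect serum to leave only about 5–20% of the buffer signal with the epitopes still in place. To see that little, increase particle concentration until side scatter separates from the blank, so that each event sums many particles, and hold it constant. Titrate in each medium for an hour at 37 °C and compare unwashed plateaus.

Next, change the order. Expose particles to serum, wash, and label in buffer. Separately, label in buffer, wash, and read in serum. If both match buffer, you have excluded loss and quenching, and should report reduced access. If the first stays low, look for protein exchange on a gel before changing the attachment.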